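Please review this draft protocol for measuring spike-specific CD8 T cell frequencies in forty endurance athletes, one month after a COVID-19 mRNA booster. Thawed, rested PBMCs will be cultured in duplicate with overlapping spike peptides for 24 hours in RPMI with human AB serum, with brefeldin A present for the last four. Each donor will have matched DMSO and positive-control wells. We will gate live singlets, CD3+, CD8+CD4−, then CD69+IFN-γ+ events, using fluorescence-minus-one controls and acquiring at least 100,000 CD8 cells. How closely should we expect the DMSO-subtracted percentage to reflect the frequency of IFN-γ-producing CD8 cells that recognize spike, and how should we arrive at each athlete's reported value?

Your gating and acquisition should handle the ordinary counting problems. Resting and viability gating limit thawing artifacts, and 100,000 CD8 cells give about 100 events for a 0.1% response. Matched DMSO wells account for spontaneous activation and for effects of the solvent and serum.

The subtraction also assumes, however, that CD8 cells which do not recognize spike behave identically in both wells. A month after a booster, the peptides will stimulate spike-specific CD4 as well as CD8 cells. For twenty hours before brefeldin A is added, those cells can secrete IL-2 and other cytokines and activate monocytes, which can supply IL-12, IL-15 and IL-18. Such signals can induce both CD69 and IFN-γ in unrelated memory CD8 cells and in MAIT cells, many of which fall inside your gate. The DMSO well never develops that environment, so these events survive subtraction. Requiring CD69 does not exclude them, and duplicates, fluorescence-minus-one controls and positive controls cannot reveal them.

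I cannot tell the size of this contribution from the protocol, but true frequencies are often only fractions of a percent, so recruiting just one in a thousand other CD8 cells could matter. It would also vary with each athlete's CD4 response and innate responsiveness, ruling out a common correction factor. Meanwhile, specific cells that produce IFN-γ early and stop before hour twenty will be missed. You cannot count on those errors canceling.

Both problems arise from the long period of free secretion, which peptide stimulation does not require. Specific memory cells make IFN-γ within a few hours, and blocking secretion early captures that response while curtailing signals to their neighbors.

As drafted, the assay carries a real risk of counting bystanders as spike-specific and distorting the ranking of athletes. Shorten stimulation to about six hours, adding brefeldin A within the first hour. Report each athlete's mean spike percentage minus the matched DMSO percentage from that shorter assay.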